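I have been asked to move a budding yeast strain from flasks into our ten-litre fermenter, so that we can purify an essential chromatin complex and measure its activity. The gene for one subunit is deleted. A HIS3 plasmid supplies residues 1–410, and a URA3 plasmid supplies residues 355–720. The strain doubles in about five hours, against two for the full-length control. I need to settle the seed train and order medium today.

Normally I would run the seed flasks and vessel in YPD, trusting the cells to keep two plasmids they cannot live without. But survival only demands a working subunit. These inserts share 56 codons, so recombination could rebuild the gene and make one plasmid expendable. Such cells would gain by 2^[t(1/Tr − 1/Ts)]. With revertants doubling in two hours (Tr) and the split strain in five (Ts), that is about 150-fold daily, pulling our activity towards wild type. Even one night could matter.

So I will order synthetic glucose medium lacking histidine and uracil for the plates, every seed flask and the fermenter itself. The control gets both markers and the same medium. I will measure doubling time in it, allow Ts × log2(target OD/starting OD) per stage, and harvest in log phase at 30°C. Extra biomass must come from extra volume.

The evidence for such quick reversion is thin, and a recombinant might keep both markers. I will therefore blot every batch for both fragments beside the control, and reject any containing full-length protein.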